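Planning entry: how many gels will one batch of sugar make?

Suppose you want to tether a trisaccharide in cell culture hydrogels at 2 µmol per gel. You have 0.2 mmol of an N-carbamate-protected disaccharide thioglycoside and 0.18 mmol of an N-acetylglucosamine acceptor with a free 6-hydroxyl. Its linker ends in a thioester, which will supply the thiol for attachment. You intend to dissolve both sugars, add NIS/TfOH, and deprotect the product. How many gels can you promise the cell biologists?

Promise none on that procedure, because adding NIS/TfOH to this mixture yields little trisaccharide. Substituting p-toluenesulfenyl chloride (p-TolSCl)/AgOTf does not rescue it while both sugars share the flask. The remedy is to activate the donor with p-TolSCl/AgOTf before the acceptor goes in.

Stir the donor with 100 mg of freshly activated 4 Å sieves in 2 mL of dry dichloromethane for 30 minutes, and cool to −78 °C. Add 0.6 mmol of AgOTf in 0.5 mL of 1:1 ether/dichloromethane, followed five minutes later by 0.2 mmol of p-TolSCl. Hold the acceptor back until TLC shows no donor, then introduce it slowly in 0.5 mL of dichloromethane. Warm to −20 °C over an hour. Once the acceptor is used up, quench with 100 µL of diisopropylethylamine and filter through Celite.

Expect about 70%, or roughly 125 µmol of protected trisaccharide. That sets a ceiling of about 60 gels. Multiply it by your fractional recoveries for deprotection and tethering, and promise that number.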